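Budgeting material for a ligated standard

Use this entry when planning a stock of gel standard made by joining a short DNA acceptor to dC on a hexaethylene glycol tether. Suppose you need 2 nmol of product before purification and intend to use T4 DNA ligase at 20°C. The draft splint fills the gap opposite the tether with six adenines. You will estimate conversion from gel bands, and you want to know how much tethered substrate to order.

1. Change the spacer to two unpaired thymidines before budgeting. Six adenines give roughly 10 to 40 times less product than even six thymidines, which would greatly inflate your order.
2. Use 3.3 µM phosphorylated substrate, 1.25 equivalents each of splint and acceptor, and 4 µM ligase for six hours. Limit ATP to 33 µM, because 1 mM lowers yield.
3. Run a mismatched splint alongside to check that joining depends on correct pairing.
4. Expect about 90% conversion, and order about 2.2 nmol of substrate plus enough for the control.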